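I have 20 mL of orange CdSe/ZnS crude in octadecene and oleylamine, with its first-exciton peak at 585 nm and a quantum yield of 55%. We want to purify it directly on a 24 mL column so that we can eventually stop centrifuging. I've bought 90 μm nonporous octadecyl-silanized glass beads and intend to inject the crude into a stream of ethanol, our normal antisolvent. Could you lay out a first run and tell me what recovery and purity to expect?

Your beads are suitable, but load in methanol and save ethanol for the last wash. Ethanol produces agglomerates that do not adhere by themselves, and it leaves less oil on the beads. Capture will be poorer, although the size of that penalty is unknown. With methanol, the crude remains a separate phase and wets the packing, trapping the dots in a ligand-rich layer.

1. Shake a little crude with beads in methanol, and separately in ethanol. Under ultraviolet light, confirm that methanol gives orange-coated beads without free flocs or droplets.
2. Pack the column and inject a dye pulse. Record VE, the volume by which 99.5% of its integrated signal has emerged.
3. Equilibrate in methanol, then co-feed 2 mL of crude with methanol at 10 mL/min or slower. The orange zone should occupy at most about three quarters of the bed. Should dots pass through, verify wetting and inject less.
4. Rinse with roughly 2 VE of methanol to draw impurities from the retained layer.
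5. Now use roughly 0.5 VE of ethanol. Its greater miscibility with oil and ligands makes it an efficient finish, but cut it short if orange appears at the outlet.
6. Recover the dots in hexane, using their fluorescence to choose the fraction.

Compute recovery as (product absorbance × product volume)/(feed absorbance × feed volume), with both 585 nm peaks corrected for dilution. Evaporate the waste solvent, dry what remains overnight at 100 °C, and divide that mass by the mass of crude loaded to obtain removal. Compare the quantum yield with your 55%, and quantify leftover ligands by gas chromatography.

Plan on recovering about four fifths of the dots and removing about four fifths of the crude mass, with brightness largely intact. These estimates rest on limited evidence, so repeat the run before committing the batch. Each ten-minute cycle replaces about one precipitation and spin and uses a similar amount of solvent.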